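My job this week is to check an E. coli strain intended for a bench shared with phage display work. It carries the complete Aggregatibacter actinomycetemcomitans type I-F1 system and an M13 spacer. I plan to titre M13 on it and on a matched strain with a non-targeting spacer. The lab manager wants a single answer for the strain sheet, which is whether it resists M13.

I remember that this system's Cascade holds down M13 plaques all by itself. That causes trouble when plaques are used to judge Cas2/3, because an inactive nuclease can pass for a working one. But the strain sheet asks only about resistance, and protection counts whichever component supplies it.

My two strains are therefore enough. I'll plate the same phage dilutions on both in triplicate and divide the targeting strain's titre by the control's. If that ratio is clearly below one, I'll record the strain as resistant, along with the fold reduction.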